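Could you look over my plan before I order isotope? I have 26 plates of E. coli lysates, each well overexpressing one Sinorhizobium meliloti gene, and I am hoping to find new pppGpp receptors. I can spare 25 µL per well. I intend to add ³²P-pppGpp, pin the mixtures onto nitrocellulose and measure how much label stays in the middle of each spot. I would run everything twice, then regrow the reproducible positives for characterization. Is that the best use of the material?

Run everything twice, but put 100 µM unlabeled GTP in one of the runs. Your lysates contain E. coli GTP-binding proteins that also catch pppGpp, and overexpressed Sinorhizobium GTPases can stretch each plate's distribution. A selective receptor could fall short in both identical runs, and you would never regrow it. GTP should quiet those competing signals while largely sparing the receptor.

1. Try empty vector, a GTPase and a known selective binder under both conditions. You want GTP to reduce the first two while the third stays clearly separated. Otherwise, titrate it, since 100 µM is only a working value.
2. Reserve 10 µL of every lysate for each full run. Repeats can wait for fresh material.
3. Prepare roughly 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂. Supplement half with enough GTP to give 100 µM in the reaction.
4. Add 10 µL of probe mix to each aliquot, leave it for 10 minutes at room temperature, and spot about 2 µL. Dry and image the membranes.
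5. Compute fraction bound as (inner signal − inner area × outer-ring signal per area)/total signal.
6. Convert to Z by subtracting the plate mean and dividing by the plate standard deviation. Keep the conditions separate and leave out added controls.
7. Regrow everything above 2.5 in either run. Wells positive with GTP are your candidate selective receptors. Those positive only without it probably bind both nucleotides, and these real targets are why you keep the plain run.
8. Examine their raw fractions, because Z can climb merely through reduced scatter. Then purify the candidates and measure binding curves with unlabeled competitors.

I cannot promise extra receptors, as the evidence for the gain is slim. Counting confirmed binders found only with GTP will tell you what it added. Also test millimolar GTP before claiming that any would be selective inside the cell.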